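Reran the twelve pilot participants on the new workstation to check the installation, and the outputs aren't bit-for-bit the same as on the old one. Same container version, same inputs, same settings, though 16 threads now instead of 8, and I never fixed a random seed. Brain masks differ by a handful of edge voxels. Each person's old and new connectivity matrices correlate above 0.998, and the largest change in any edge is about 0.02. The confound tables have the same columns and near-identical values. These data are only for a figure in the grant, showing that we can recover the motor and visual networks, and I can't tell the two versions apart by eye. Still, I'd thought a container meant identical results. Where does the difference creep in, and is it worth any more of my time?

Nothing is wrong, and it isn't worth more of your time. Correlations above 0.998 and a largest edge change of 0.02 are ordinary numerical variation, far smaller than you'd see from rescanning the same person. Your installation has passed, so use either set of outputs for the figure.

A container fixes the software, but leaves three things free to vary:

- The unfixed seed is the likeliest source. Registration tools such as ANTs sample image points randomly, so each run lands on a slightly different alignment, which flips a few voxels at the mask edge and nudges everything downstream.

- Multithreading changes the order in which numbers are summed, and therefore the rounding. Moving from 8 to 16 threads can do this, and some tools vary even at the same thread count.

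- A different processor can make maths libraries choose different routines, again changing the last digits.

If you ever need exact repeats, fix every seed, use one thread per process and stay on the same hardware, running participants in parallel to recover the speed. In fMRIPrep, for example, that means --random-seed with a fixed number, --skull-strip-fixed-seed and --omp-nthreads 1.

For the main study, set a seed and record it with the container version and thread count. There's no need to rerun the pilots.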